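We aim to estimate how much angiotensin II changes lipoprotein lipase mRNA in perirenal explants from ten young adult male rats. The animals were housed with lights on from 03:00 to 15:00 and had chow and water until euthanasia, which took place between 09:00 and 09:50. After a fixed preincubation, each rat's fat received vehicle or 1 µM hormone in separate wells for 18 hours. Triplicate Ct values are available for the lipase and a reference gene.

With lights coming on at 03:00, a 09:00 dissection falls six hours into the animals' light period. Morning collection is a concern when it places the harvest near lights-on, because fat taken then has little phospholipase C β4 and can miss the suppression even if donors have eaten. Mid-dark collection and fasting carry the same risk. These rats were fed and sampled in the middle of their day, when the tissue is expected to respond, so the standard paired analysis will proceed without rescheduling or adjustment.

Technical replicates will be averaged, and reference-gene stability will be checked across treatments. For each sample, ΔCt will be lipase Ct minus reference Ct. Each rat will contribute one ΔΔCt, equal to its hormone ΔCt minus its vehicle ΔCt. We will test the mean of the ten values against zero with a two-sided t test and calculate its 95% confidence interval. The mean and limits will be converted to fold changes using 2^(−ΔΔCt), and reported as the hormone's effect in this depot at this concentration.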